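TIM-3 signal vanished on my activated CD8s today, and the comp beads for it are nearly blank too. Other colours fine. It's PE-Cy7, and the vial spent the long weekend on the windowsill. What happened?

The windowsill almost certainly killed the conjugate. PE-Cy7 is very sensitive to light and warmth, and because comp beads bind the antibody regardless of TIM-3 expression, their failure points to the reagent. Mild damage breaks down the tandem so that it emits in PE, while days of sun can bleach the PE too.

1. Look at today's bead file uncompensated, beside an older one. More PE signal with less PE-Cy7 means tandem breakdown, while little in either fits bleaching.
2. If both are blank, stain fresh beads with this vial and, separately, a working PE-Cy7 antibody. If only yours fails, discard it. If both work, it was probably left out today. If both fail, check the detector voltage and the 780/60 filter.
3. Order a replacement, since adding more won't rescue it. Titrate the new vial and use it for fresh compensation controls, because tandem spillover varies between lots. Store it dark at 4°C and never freeze it.

Treat today's TIM-3 as missing data, and distrust any PE marker in the same tubes, since degraded tandem can create false positives there. If you have spare cells, keep them in culture and restain with borrowed TIM-3 in any free colour. Expression usually persists for days on activated CD8s, though you should record the later time point.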